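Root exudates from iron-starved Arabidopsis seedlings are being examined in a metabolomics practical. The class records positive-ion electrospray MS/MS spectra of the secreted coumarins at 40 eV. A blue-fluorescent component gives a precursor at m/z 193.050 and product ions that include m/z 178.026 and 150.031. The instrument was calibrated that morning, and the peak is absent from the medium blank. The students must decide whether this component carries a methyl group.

**Question 1. Which losses account for the two product ions?**

The step from 193.050 to 178.026 matches loss of •CH₃, calculated as 15.0235 Da. The further step to 150.031 matches loss of CO, calculated as 27.9949 Da.

**Question 2. Some molecules show the first loss despite having no methyl group. Is that a reason for doubt here?**

It is not. That behaviour occurs in pyrroloiminoquinones such as makaluvamine I, whose nitrogen-containing core apparently rearranges on collision and releases •CH₃ or CH₄. Those alkaloids call for other evidence, such as a CH₂ increment in both precursor and core fragments. The students are analysing simple coumarins, which lack that ring system. In this family, the loss is routinely explained by direct cleavage of a methoxy group.

**Question 3. What should the students report?**

They should accept the loss as evidence of methylation and report a putative hydroxymethoxycoumarin, consistent with the precursor formula C₁₀H₉O₄⁺. Scopoletin is the natural candidate in these exudates. Running authentic scopoletin alongside the sample would test that identity by retention time and fragmentation.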